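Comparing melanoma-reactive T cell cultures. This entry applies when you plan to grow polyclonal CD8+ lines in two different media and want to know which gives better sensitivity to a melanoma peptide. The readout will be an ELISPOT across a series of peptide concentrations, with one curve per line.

1. Titrate until every line reaches background, because similar EC50s can conceal low-dose differences. Gag293-specific CD4+ lines show this, but it remains unconfirmed for CD8+ cultures.
2. Record EC50 and the lowest dose reaching twice background, to capture both midpoint and tail.
3. Subtract background and divide each curve by its highest response, because stronger lines stay positive longer even at equal avidity.
4. If the media differ at low doses after scaling, report this alongside EC50. Otherwise, rank avidity by EC50 and list response size separately.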